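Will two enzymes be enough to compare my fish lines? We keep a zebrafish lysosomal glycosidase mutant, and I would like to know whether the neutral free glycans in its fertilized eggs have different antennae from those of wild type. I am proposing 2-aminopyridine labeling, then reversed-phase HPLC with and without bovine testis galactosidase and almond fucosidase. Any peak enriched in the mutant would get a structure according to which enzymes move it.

You also need LC-MS compositions for both genotypes. Zebrafish egg glycans assigned a Galβ1-4Gal cap can come through both enzymes intact, so an enriched peak might look stripped of galactose and α1-3 fucose while carrying both. This rests on observation without any measured rates.

Flag compositions with hexoses to spare after the core and one galactose per antenna. Challenge an authentic capped, fucosylated standard with each enzyme at your regular dose and, speculatively, ten times more, alongside Lewis x and Galβ1-4GlcNAc controls. If you must use a flagged peak instead, no shift means no answer. Check any product by MS to confirm that the capped antenna was the one cut.

Why would the enzymes fail? Nobody knows yet. The cap might be a poor galactosidase substrate that also shields the fucose, or the galactosidase might be hindered by nearby fucose or simply underdosed.

Whichever it is, claim a missing residue only from a cap-validated digest or an independent method. Leave other resistant peaks unresolved, and send those that differ between lines for methylation analysis or NMR.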